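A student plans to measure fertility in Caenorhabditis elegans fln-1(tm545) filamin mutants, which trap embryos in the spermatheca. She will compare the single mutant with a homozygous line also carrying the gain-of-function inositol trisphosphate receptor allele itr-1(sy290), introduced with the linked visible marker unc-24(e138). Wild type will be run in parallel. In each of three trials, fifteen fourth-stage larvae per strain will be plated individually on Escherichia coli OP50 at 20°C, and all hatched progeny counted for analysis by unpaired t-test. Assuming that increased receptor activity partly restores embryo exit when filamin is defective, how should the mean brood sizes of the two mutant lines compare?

I start with what limits the brood. A wild-type hermaphrodite makes roughly 300 sperm and uses nearly all of them, with each gonad arm ovulating about every 20 minutes at peak and each spermathecal transit taking only several minutes. When filamin is defective, exit becomes far slower than arrival, so embryos pile up, are damaged and obstruct further ovulation. I would roughly expect a few tens of hatched progeny at most. Exit is therefore the bottleneck, and even doubling or tripling successful transits would leave sperm to spare.

My main hesitation is that the double mutant also carries unc-24(e138), which could affect fertility itself. To fake a rescue, this locomotion marker would have to improve output from a mechanically defective spermatheca, and I see little reason to expect that. A fertility cost is more plausible, but it would have to halve the brood to conceal a twofold rescue. These animals are fertile and sit on abundant food, so I would expect a much smaller cost. Even an illustrative fall in capacity from 300 to 240 would barely matter at these low broods, and if the cost applied proportionally, a rescue from 20 to 40 would still read as 32. A fln-1 unc-24 control would tighten the attribution, but its absence is unlikely to reverse the comparison.

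I also wonder whether extra exits become countable larvae, since some released embryos will be damaged. That would shrink the gain, but earlier release should, if anything, reduce damage.

Given the assumed improvement in exit, I expect the line carrying itr-1(sy290) to have a higher mean brood than fln-1(tm545) alone, while remaining far below wild type. Stronger calcium release can aid contraction, but it cannot replace filamin's structural role.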